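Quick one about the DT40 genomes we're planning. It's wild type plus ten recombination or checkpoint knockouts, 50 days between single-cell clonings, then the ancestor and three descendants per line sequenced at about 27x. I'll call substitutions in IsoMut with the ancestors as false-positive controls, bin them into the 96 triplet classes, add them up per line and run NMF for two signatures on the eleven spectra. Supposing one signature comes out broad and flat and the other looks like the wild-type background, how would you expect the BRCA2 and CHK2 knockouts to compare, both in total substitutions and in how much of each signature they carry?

The comparison turns on what each protein does during unperturbed growth. BRCA2 loads RAD51, and without it, spontaneous lesions encountered during replication are handled more often by error-prone routes, including translesion synthesis. This produces extra substitutions spread widely across the triplet classes. CHK2 mainly relays damage signals to the cell cycle and apoptotic machinery. Recombination remains largely functional without it, so there is little reason to expect a similar mutational burden.

Pooling the three descendants could conceal an unusual clone and let it distort a signature. To change this comparison, however, that clone would have to contribute several times its expected number of mutations, for example after acquiring a separate mutator defect. That is unlikely among descendants of one ancestor over 50 days, and it would be obvious in the per-sample IsoMut counts. Pooling actually helps here, because a low-burden genome populates 96 classes only sparsely.

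The background spectrum is also fairly broad, so NMF may not separate the two components perfectly. This could assign a little of the flat signature to wild type and CHK2, or shift the apparent background in BRCA2. It would not erase a severalfold contrast, and the total counts do not depend on the factorisation.

The BRCA2 knockout should therefore carry many more substitutions, as a rough estimate five to ten times the wild-type number. Most of the excess should belong to the broad, flat signature, with the background component broadly similar in absolute count but much smaller as a fraction. The CHK2 knockout should be close to wild type in total substitutions and dominated by the background signature, with little of the flat one.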